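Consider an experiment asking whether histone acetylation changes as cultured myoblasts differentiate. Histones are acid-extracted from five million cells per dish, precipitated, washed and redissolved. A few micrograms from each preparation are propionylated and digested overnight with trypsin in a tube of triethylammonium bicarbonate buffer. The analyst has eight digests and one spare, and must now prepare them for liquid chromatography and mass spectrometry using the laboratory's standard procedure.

The next operation is to label the new N-termini with phenyl isocyanate (PIC), and the dose depends on where digestion took place. Peptides extracted from gel pieces label incompletely under standard conditions, which divides their signal and can obscure rare marks. They call for a 5% stock and 90 minutes. These myoblast histones, however, were purified and digested in solution. Nothing establishes that such digests need the stronger treatment, so **the ordinary 1% stock and 60 minutes are appropriate**.

1. Reduce each digest to less than 3 µl and add water to 9 µl. Buffer it at pH 8.5 with 1 µl of 1 M triethylammonium bicarbonate.
2. Just before use, dilute 1 µl of PIC with 99 µl of acetonitrile. The vapor is toxic, so a fume hood is required.
3. Pipette 3 µl into each digest and hold it at 37 °C for 60 minutes. The final concentration is approximately 92 × 1 × 3 ÷ 13, or 21 mM.
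4. Acidify with 8 µl of 1% trifluoroacetic acid. Lower the acetonitrile content by dilution, and then desalt.
5. Separate the peptides on a gradient suited to their greater hydrophobicity. A reasonable first choice runs from 10% to 45% solvent B (80% acetonitrile, 0.1% formic acid) in 50 minutes.

The spare digest serves for routine quality control. Specify N-terminal PIC, +119.0371 Da, as a variable modification so that the search can report unreacted peptides. Express the labeled area of several strong peptides as a fraction of their combined labeled and unlabeled areas. This figure is useful for comparing preparations, although unequal ionization and missed short peptides prevent it from being an absolute yield. A poor value should first prompt a look at the pH and the age of the reagent. Otherwise, proceed with the eight samples and compare their acetylation.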